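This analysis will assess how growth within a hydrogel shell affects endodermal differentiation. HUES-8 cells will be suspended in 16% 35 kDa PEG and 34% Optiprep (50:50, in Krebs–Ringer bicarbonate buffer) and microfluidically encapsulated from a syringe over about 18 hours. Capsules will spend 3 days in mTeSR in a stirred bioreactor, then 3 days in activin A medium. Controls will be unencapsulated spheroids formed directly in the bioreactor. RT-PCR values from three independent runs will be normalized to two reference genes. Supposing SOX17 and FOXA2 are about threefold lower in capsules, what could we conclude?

A threefold reduction would show that cells taken through this whole encapsulation process express less SOX17 and FOXA2 after induction. It could not be attributed to growth within the shell, because the groups also differ substantially in how they are treated beforehand.

Encapsulated cells will wait for up to 18 hours in a syringe, in a viscous PEG and Optiprep mixture made up in a simple buffer, without amino acids or the growth factors that maintain pluripotency. Controls will go straight into culture medium. Dissociated human embryonic stem cells are prone to apoptosis within hours, so this wait is likely to kill many and stress the survivors. A hold of minutes could reasonably be ignored, but one lasting most of a day cannot.

Three days in mTeSR may allow acute stress responses to fade, but will not necessarily restore cell number or aggregate size. Capsules that start with fewer live cells will tend to form smaller or poorer spheroids, and both size and starting cell state influence the response to activin A. These differences could plausibly produce a threefold change without any shell effect. Reference genes correct for RNA input, not for cell history, and three independent runs will repeat the same imbalance.

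We will therefore shorten the hold by loading fresh cells in small batches, and add unencapsulated spheroids made from cells held in the same mixture for the same time. Capsules collected early and late will be kept separate. Viability, spheroid diameter and OCT4 will be measured before induction, with sizes matched as closely as possible.

If the held controls lose marker expression too, handling explains some or all of the deficit. If capsules remain about threefold below comparably healthy, size-matched held controls, we will conclude that encapsulation reduces endodermal differentiation under these conditions.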